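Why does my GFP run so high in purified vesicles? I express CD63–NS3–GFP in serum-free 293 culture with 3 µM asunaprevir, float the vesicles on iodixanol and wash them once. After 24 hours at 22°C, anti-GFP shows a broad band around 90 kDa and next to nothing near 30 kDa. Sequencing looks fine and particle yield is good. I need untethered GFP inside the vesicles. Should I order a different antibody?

Your antibody is probably fine. That band fits intact fusion, which is what production in asunaprevir gives. Moving to 37°C or waiting 72 hours won't appreciably help, because the cleaved fraction is effectively set by isolation. Nobody has established why, and even drug-free preparations stall.

Repeat the culture with no inhibitor. It sounds as though GFP would fall off too soon, but cleavage seems sufficiently slow that some gets carried into vesicles first.

Collect after 48 hours at 37°C, do your centrifugation, flotation and wash at 4°C, and blot straight away or store at −80°C. Load producer cells and vesicles, with your old prep as the fusion marker and vesicles from an unanchored GFP culture as the background control. Divide the free band by the sum of both bands, and also track free GFP per particle to catch poor loading. Proteinase K should remove enclosed cargo only with detergent, though folded GFP is fairly resistant, so confirm that the detergent control digests.

This behavior is known mainly from Cre blots, so let that side-by-side comparison decide for GFP.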